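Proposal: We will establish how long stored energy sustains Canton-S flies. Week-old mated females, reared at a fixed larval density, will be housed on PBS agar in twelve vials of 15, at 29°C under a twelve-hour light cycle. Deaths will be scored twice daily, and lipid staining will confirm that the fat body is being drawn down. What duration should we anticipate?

Review: Uneven larval crowding could scatter the starting reserves, but your fixed density takes care of that. My concern is that time to death stands in for the life of one supply. If a treatment changes other necessities too, the clock stops at whichever failure comes first.

Here saline agar alters mineral supply as well as calories. Expect survival of a few days, which may understate by days how long reserves can last. Close replicates and shrinking droplets would not reveal the error.

Please use 2% agar containing only the holidic diet's buffer, salts and trace metals, with PBS and water agar alongside. For reasons still unknown, it extends survival, with an upper range of about ten days at 29°C. No general factor exists to correct a PBS figure. Continue staining through at least day seven to catch the late fall in oenocyte lipid, and assay triglyceride and glycogen near death before claiming that the stores are spent.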